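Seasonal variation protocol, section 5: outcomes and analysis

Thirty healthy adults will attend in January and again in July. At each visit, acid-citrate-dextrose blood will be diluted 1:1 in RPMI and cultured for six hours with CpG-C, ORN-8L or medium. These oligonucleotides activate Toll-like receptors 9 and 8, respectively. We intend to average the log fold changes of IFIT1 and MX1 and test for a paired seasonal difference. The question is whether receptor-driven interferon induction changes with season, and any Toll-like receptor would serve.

We will replace the oligonucleotides with R837, a small-molecule Toll-like receptor 7 agonist that induces interferon genes in this assay. In healthy adult blood cultured as described, CpG-C and ORN-8L mainly induce inflammatory genes and lack the interferon signature they produce in isolated mononuclear cells. Our score could therefore sit near zero in both seasons.

Because laboratories obtain differing results, either oligonucleotide will be retained only after a check in three donors. This will cover three doses in blood and matched mononuclear cells, with medium and R848 (a receptor 7/8 agonist) as controls. IFIT1 and MX1 must at least double over medium in blood.

The study coordinator asked, "How safe a bet is the swap, and what if the genes still don't move?"

R837 and R848 both give interferon signatures in healthy blood under these conditions, so the swap is sound, although neither tells us about receptor 9. If neither works in our hands, we will add recombinant IFN-α to see whether the cells can respond to interferon at all, and repair the assay before continuing. We will order R837 for January.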